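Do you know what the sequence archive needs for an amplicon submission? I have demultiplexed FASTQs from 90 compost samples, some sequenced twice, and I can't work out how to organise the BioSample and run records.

Make one BioProject, 90 BioSamples and one run for each time a sample was sequenced. A BioSample describes the physical material, so a sample sequenced twice has two runs linked to the same BioSample. I'm assuming NCBI's SRA here, but ENA uses much the same structure.

In the SRA Submission Portal, you can create the project and samples as you go. Choose the MIMARKS survey package with a suitable environment, or the simpler metagenome or environmental package, and use "compost metagenome" as the organism. Give each sample a unique name, collection date, location and coordinates, plus the three environmental context terms for MIMARKS. The validator rejects rows differing only in name, title or description, so add attributes such as pile, day and replicate. Sequenced blanks and mocks get their own additional BioSamples.

The SRA metadata sheet then takes one row per pair of FASTQs, with R1 and R2 on the same row. For repeats, reuse the sample name but give each row a unique library ID, such as C17_run1 and C17_run2. Set strategy to AMPLICON, source to METAGENOMIC, selection to PCR and layout to paired, if yours are. Add the instrument, and use the design description for the extraction method, target region, primers and whether a repeat was a fresh PCR or the same library resequenced. If 20 samples were repeated, you'd have 110 rows and 220 paired files.

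Upload gzipped, demultiplexed reads with their original quality scores, without merging or denoising, and keep the two runs separate so others can check batch effects. Sequencers often produce identical filenames across runs, so rename them before putting everything in one folder, and make sure they match the sheet exactly. FTP or Aspera is easier than the browser for this many files.

You can set a future release date and request a reviewer link while the data are private. The BioProject accession is the one to cite in your paper.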